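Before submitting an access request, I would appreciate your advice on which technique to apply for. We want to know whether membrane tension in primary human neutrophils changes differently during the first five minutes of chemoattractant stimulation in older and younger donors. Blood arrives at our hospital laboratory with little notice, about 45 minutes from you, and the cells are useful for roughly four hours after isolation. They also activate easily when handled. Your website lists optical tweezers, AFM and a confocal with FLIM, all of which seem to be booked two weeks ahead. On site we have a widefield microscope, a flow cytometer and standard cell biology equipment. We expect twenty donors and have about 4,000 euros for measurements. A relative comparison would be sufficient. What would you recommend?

I would apply for FLIM with Flipper-TR, and stain, stimulate and fix at your hospital. Lifetime differences can survive fixation of cells stained alive, so imaging could wait. Neither neutrophils nor prolonged storage are validated, so request a pilot with two or three scheduled volunteers, comparing live, freshly fixed and two-week-old samples.

Tweezers and AFM measure tether force more directly, but handle one live cell at a time and can activate it.

- Keep blood at room temperature and isolate by negative magnetic selection.
- Start with 1 µM Flipper for 15 minutes at 37 °C, extending to 40 if dim.
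- Fix aliquots before stimulation and at exactly 0.5, 1, 2 and 5 minutes, in 4% paraformaldehyde for 15 minutes at room temperature. Rinse twice and image on poly-L-lysine after a consistent delay.
- Include a buffer-only addition, and compare changes from each donor's fixed baseline.
- Also fix cells in full-strength and half-strength PBS. Unless the swollen cells read higher, a null result is uninterpretable.
- Check handling activation by CD11b and CD62L on your cytometer.

Your budget allows under 200 euros per donor after the pilot, so ask for a quote for batched sessions. Flipper reports lipid packing, which age and granule fusion may also alter, so a firm tension claim needs tether measurements on a subset.

If fixation fails, request standby access or schedule donors around booked slots, isolate near the microscope with biosafety approval, and image live every 15 to 30 seconds. Failing that, micropipette aspiration on your widefield avoids travel, although it needs borrowed equipment and practice, and measures cortical tension. Flipper intensity on your own instruments cannot substitute for lifetime.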